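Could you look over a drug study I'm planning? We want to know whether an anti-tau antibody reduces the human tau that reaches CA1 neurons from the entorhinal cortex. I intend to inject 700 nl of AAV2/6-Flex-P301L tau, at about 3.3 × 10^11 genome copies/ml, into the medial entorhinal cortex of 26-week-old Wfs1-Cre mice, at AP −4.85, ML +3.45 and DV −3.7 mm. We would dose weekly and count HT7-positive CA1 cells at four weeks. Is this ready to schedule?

Change the depth to DV −3.3 first. Although Wfs1-positive neurons project to CA1, an injection at −3.7 sends tau to the dentate gyrus even in this line, and weakens the CA1 signal your antibody is supposed to reduce. At −3.3, CA1 labels strongly and the dentate is largely spared.

Before dosing anything, try both depths in a few untreated mice, with a reporter included. Stain for HT7, Wfs1 and reelin after four weeks. Add in situ hybridization for human MAPT mRNA, since CA1 pyramidal cells have Cre and can make tau themselves if virus reaches them. Expect message in roughly one in twenty tau-positive CA1 cells. That level, alongside clear signal at the injection site, supports transfer for most cells, though the direct expressers remain in your counts.

Should the dentate stain at your intended depth, look at the entorhinal source cells. If they have Wfs1, check for an overly ventral placement and correct it. If they lack it, investigate driver and vector specificity. Schedule the study once you see strong CA1 labeling, little dentate tau and few mRNA-positive CA1 cells.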